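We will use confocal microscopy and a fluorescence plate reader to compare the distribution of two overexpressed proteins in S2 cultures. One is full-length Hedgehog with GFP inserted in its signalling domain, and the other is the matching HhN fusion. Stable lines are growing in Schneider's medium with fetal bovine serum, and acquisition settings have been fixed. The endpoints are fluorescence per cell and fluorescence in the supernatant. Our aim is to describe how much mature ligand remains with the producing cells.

Cellular fluorescence arises from both mature Hedgehog and its uncleaved precursor, since each carries GFP. Conversion requires cholesterol, which insect cells must import. When expression exceeds the supply from serum, precursor collects in the endoplasmic reticulum. Bright cells with dim medium can therefore reflect failed maturation, although they look like evidence of anchoring.

Both lines will accordingly receive water-dispersible cholesterol from five days before induction until acquisition ends, including in the imaging medium. The starting dose will be 4 µL of 250× stock per mL.

Because images cannot distinguish the two forms, sister wells given 0, 0.5×, 1× or 2× will be immunoblotted for the signalling domain. We will divide processed signal by processed plus precursor signal and adopt the lowest dose at which that fraction plateaus without harming cells. Dose and fraction will accompany every fluorescence result.

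The benefit is known from luciferase fusions and needs confirming with GFP. We will look for increased cleavage and supernatant signal, relative to carrier alone, for the full-length construct, with no increased HhN release. HhN itself accumulates in the endoplasmic reticulum and Golgi, so it will not represent free secretion.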